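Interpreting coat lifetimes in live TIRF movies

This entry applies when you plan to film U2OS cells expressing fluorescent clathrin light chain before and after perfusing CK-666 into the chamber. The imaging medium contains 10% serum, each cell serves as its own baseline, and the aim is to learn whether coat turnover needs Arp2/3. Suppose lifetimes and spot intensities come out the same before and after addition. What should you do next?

Most people would first add more drug to the same medium, but that is not an established remedy. Cultured mammalian cells can keep abundant branched actin during CK-666 treatment in 2–10% serum, and inhibition appears stronger at 0.1%. A clathrin movie does not show those surviving networks, so steady lifetimes cannot exclude Arp2/3.

Why would serum matter? It may partly inactivate the compound or stimulate Arp2/3, although differences in cell line, dose and exposure time have not been excluded as explanations. Your next step does not depend on the answer, because the following procedure gives strong inhibition in U2OS cells.

1. Replace the brief perfusion with separate drug and vehicle chambers, and prepare matching coverslips for electron microscopy.
2. Once the cells have attached, incubate all of them in DMEM with 0.1% fetal bovine serum for about 18 hours.
3. Switch to L-15 with 0.1% serum, containing either 200 µM CK-666 or the equivalent DMSO, for 4 hours.
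4. Film both groups in those media with identical settings. Use the starved DMSO chamber as your baseline, since low serum alone enlarges flat lattices, though far less than the inhibitor does.
5. Make platinum replicas from the matching coverslips and determine what fraction of coats touch branched actin in each group. Ignore unbranched filaments. Phalloidin stains both kinds, so a lingering phalloidin signal does not mean that the drug failed.

Expect some branches to remain, with most lattices on the bottom membrane free of them. Flat lattices grow larger and more common, and curved ones become rare.

If lifetimes still match, let the replicas decide. Record the test as inconclusive when branches remain common, and report that turnover withstands strong Arp2/3 inhibition when they are largely gone.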